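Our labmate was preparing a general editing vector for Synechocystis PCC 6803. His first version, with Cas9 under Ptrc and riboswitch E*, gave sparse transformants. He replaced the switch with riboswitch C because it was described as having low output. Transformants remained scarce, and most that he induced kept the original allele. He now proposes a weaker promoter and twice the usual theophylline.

The swap assumed that a weak switch is also a tight one. Riboswitch C gives little expression when on yet leaks when off, so it can harm transformants and still fail to edit their twenty or so chromosome copies. Weakening the promoter would cut induced expression further. Raising theophylline from 0.25 to 0.5 mM can be expected to cost survivors without improving editing.

He should keep Ptrc and use the tighter riboswitch B. The order is Ptrc, its 5′ UTR, the constant region, riboswitch B and untagged Cas9. The promoter and leader should be copied together, since their separate contributions are unknown. PnrsB driving LVA-tagged MazF belongs on the same vector to allow later curing on nickel.

Because this design rests on few loci, he should test it beside a control lacking Cas9 expression. After selecting without inducer, he should plate dilutions with and without 0.25 mM theophylline. He wants plentiful transformants, heavy killing and survivors lacking the wild-type allele. The best design maximizes the fraction surviving multiplied by the fraction edited.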